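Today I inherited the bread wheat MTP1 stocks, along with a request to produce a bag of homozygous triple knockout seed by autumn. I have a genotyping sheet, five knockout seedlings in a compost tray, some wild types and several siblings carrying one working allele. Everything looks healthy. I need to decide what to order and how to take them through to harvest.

I cannot simply pot these on. Wheat without MTP1 passes so much zinc to its flowers that plain compost can leave it wholly sterile. The carpels fail too, so borrowing wild-type pollen would not save me. Soil with half the zinc would still give no selfed grain.

My first job is to wash the roots bare and transfer the knockouts, with some wild types, into half sand and half perlite. I will feed three times a week until harvest, holding ZnSO₄ at 0.005 µM, about a hundredth of normal.

For the rest of the solution I need 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES, pH 5.8.

Since the evidence is slim, I will look for black, iodine-stained pollen just before anthesis. If it lacks starch, I will measure anther zinc before altering anything. My single-allele plants can stay in compost as fertile backups.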